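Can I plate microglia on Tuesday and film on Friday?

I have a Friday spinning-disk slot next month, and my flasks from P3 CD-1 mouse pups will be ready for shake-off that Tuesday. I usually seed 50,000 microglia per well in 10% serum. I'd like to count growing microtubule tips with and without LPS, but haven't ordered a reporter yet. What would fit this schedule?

Serum-grown microglia from mouse pups express single-stranded AAV-DJ within two days, so Friday works. Assuming AAV needs a week and a microglia-tailored capsid would push you toward mRNA needlessly. On Wednesday, add this stock serotype carrying a CBh-driven eGFP plus-tip marker at MOI 5 × 10^4, meaning 2.5 × 10^9 genomes per well. Cells should be uniformly dim, which is good for counting tips, and inflammatory markers should stay at baseline. Reports from other labs vary, so rehearse once, checking tracks and running inflammatory-gene qPCR with and without virus.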